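How much of a treatment's effect belongs to its delivery? Lipid-protein nanodisks carry signaling proteins to cultured mouse blood progenitors, yet empty disks can increase cell numbers too, for unknown reasons. A comparison with buffer awards all the extra growth to the cargo.

Similarly, plant stem pieces are shaken with a drug to double their chromosomes, but shaking with solvent alone can yield some doubled shoots, possibly through stress. In both cases, the means of delivery imitates the thing delivered.

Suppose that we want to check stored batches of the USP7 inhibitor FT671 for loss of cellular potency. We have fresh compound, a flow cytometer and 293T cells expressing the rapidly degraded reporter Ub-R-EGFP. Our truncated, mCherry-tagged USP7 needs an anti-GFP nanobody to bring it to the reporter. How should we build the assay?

Delivery here means fastening a protein onto the reporter, and attachment can have effects of its own. The tether corresponds to the disks or shaking, and catalysis to the cargo or drug. Any brightness due to attachment will survive inhibition, making good batches look spoiled.

With the tight nanobody vhhGFP4, even dead USP7 gives nearly full stabilization, exceeding nanobody alone, possibly by shielding the reporter. Unlike the backgrounds above, this one leaves almost nothing after subtraction, so the tether must change.

1. Build vhhGFP4(R35Q)–mCherry–USP7, mutating the arginine just before the conserved framework 2 tryptophan to weaken binding.
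2. Check at matched mCherry that the active fusion far outshines dead and enzyme-free versions.
3. Confirm that fresh FT671 lowers EGFP.
4. Titrate stored and fresh batches on stable pools for 16–24 hours, and compare IC50 values.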